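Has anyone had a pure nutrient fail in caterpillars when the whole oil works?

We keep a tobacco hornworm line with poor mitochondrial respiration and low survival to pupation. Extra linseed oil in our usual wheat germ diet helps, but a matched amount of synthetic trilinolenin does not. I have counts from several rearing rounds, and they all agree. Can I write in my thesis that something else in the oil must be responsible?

That would be premature. Many caterpillar diets contain methylparaben, an antifungal that can impair mitochondria. It can hide a purified supplement's benefit while the natural source keeps working, possibly because the purified preparation adds a little toxicity of its own. Repeating the experiment on that diet would just repeat the error. The evidence is from a single fruit fly mutant, so it needs testing in hornworms.

Check your recipe. If methylparaben is listed, make diet with and without it, and divide each into unsupplemented, trilinolenin and linseed portions, dosed as before. Feed all six to your line and to healthy hornworms, whose survival can reveal harm from the preparation. Start with five independent groups of 25 hatchlings per condition, keep the diet fresh and record spoilage.

Work out trilinolenin's survival advantage over the unsupplemented control on each diet. The advantage without methylparaben minus the advantage with it measures masking. Base its uncertainty on variation among groups.

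If trilinolenin rescues without the preservative, report it as sufficient on that diet. Otherwise, examine purity, dose, uptake and combinations.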